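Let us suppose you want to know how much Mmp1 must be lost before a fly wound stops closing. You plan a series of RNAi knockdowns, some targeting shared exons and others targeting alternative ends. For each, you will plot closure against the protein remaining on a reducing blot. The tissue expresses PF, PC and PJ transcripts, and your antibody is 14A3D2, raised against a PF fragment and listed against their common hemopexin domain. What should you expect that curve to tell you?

Most of us would divide each knockdown band by the control band and call that the fraction of Mmp1 remaining. With this antibody, that puts the wrong quantity on the horizontal axis.

The immunogen reaches into an alternatively spliced tail. When the isoforms are expressed separately in S2 cells, 14A3D2 detects PF and PC but misses PJ. The epitope is probably in a stretch of tail that PF and PC share, though it could cross the splice boundary.

So what should you expect? A knockdown that removes only PJ could leave your band unchanged. If closure failed, you might conclude that the RNAi was acting off target. A knockdown that removes PF and PC could erase the band while PJ remains. If those wounds closed, you might declare Mmp1 dispensable. And removing PF alone need not erase the band, because PC is detected too.

Here is how you build an axis you can trust. First, group identical proteins. PD and PG are the same protein as PF, so a knockdown must cover their transcripts as well to remove that protein. Second, align each distinct protein with the immunogen's entire range. Expect complete matches to be recognized, and regard partial matches as uncertain, even when most of the sequence is there.

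Third, test any remaining uncertain isoform that could affect your curve. Express it separately with a FLAG tag, beside tagged PF. Probe one blot with the mouse supernatant at 1:100 and rabbit anti-FLAG at 1:2000, in separate fluorescence channels. A tag-only band means expressed but unrecognized, and you confirm expression with a common-domain antibody.

Finally, blot your knockdowns with an antibody raised entirely against shared sequence. Stay within its linear range, correct for loading, and divide by the control. Use those values to look for your threshold, and report the 14A3D2 readings separately as isoform-selective.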